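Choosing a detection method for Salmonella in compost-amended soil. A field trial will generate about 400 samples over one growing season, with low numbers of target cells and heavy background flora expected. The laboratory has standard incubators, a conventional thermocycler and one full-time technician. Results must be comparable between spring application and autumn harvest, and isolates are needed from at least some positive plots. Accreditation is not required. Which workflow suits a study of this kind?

Use enrichment culture with MSRV and confirm by PCR. It handles heavy background, yields isolates and avoids soil PCR inhibitors.

1. Mix several cores per plot and incubate 25 g in 225 mL buffered peptone water at 37°C for 18 to 20 hours.
2. Spot 0.1 mL onto MSRV and incubate upright at 41.5°C, reading at 24 and 48 hours.
3. Streak migration edges onto XLT-4 and chromogenic agar.
4. Confirm purified colonies by invA PCR and freeze in glycerol.

Pilot with soil spiked at about 10 CFU per portion, adding tetrathionate if recovery is poor or nonmotile strains matter. Then keep the method fixed, record soil moisture, and include a blank and low spike in every batch so that seasonal changes in recovery show up.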